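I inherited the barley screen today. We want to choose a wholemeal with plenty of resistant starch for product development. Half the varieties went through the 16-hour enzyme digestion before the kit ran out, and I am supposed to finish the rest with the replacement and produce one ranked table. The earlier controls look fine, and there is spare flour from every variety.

I need the pancreatic α-amylase lot numbers before merging anything. In wheat wholemeal, a lot change alone can double the reading without noticeably disturbing kit controls or purified starch. I have no evidence either way for barley, so I should check. Wheat flours shift unequally, which means that neither one correction factor nor one shared run would necessarily secure my ranking. I will assay all the varieties together with one lot, repeat with a second while keeping other reagents fixed, and name a winner only if both lots support it.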